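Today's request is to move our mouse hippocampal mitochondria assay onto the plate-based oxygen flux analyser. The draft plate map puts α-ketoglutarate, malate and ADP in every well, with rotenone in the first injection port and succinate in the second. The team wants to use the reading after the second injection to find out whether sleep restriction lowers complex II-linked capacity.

Whatever I load at the start will still be there when succinate arrives. Rotenone won't fully protect that reading: α-ketoglutarate can depress it and flatten a group difference, probably because oxaloacetate builds up and inhibits complex II. Glutamate draws oxaloacetate away by transamination.

I'll therefore load the comparison wells with 10 mM glutamate and 2 mM malate, keep ADP, omit α-ketoglutarate, and titrate both injections. Since the effect's size on plates is uncertain, each preparation also gets separate wells with the drafted mixture to show how much rate it loses.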